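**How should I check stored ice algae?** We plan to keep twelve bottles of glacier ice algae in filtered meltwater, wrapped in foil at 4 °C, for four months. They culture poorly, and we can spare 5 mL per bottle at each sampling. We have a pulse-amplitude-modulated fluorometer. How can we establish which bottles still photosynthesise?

**Best answer.** You want to know whether a process runs after long idleness, and the quickest measurement sees only its beginning. Early steps can stay normal while later ones fail, so they flatter the system. Fly larvae short of moulting hormone may manage one moult on extra cholesterol, probably through residual enzyme activity, and look rescued although they then stall.

Your early step is dark-adapted Fv/Fm, the potential efficiency of whatever photosystem II still fluoresces. Relying on it could pass inactive bottles.

Stored ice algae can hold about 0.5, as active field populations do, with no measurable electron transport. So dark-adapt for at least five minutes, then run a rapid light curve: nine 20-second steps up to about 3,500 µmol photons m⁻² s⁻¹. Do this before storage and at every sampling, weekly at first. Call a bottle active only if transport is measurable. For any bottle with just a ratio, report only that variable fluorescence persists.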